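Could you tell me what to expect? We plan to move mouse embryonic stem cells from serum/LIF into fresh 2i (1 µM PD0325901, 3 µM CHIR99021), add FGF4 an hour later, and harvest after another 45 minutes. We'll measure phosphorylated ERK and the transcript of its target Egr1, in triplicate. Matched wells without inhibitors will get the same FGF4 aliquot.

A dud batch of growth factor is the usual fear, but your inhibitor-free wells would expose that.

You are also treating a drugged pathway as a silent one, which misleads when enough activity survives to drive the response. In 2i, CHIR can bring phosphorylated ERK back despite the MEK inhibitor, making an ERK-dependent response look independent. Labs disagree about this, so anyone running an overnight assay should check their own cells.

That rebound takes time, however. The signal is undetectable for about four hours after feeding and returns from around eight, while your cells will be lysed within two hours of first meeting the drugs.

Expect Egr1 to rise in the inhibitor-free wells and little or not at all in 2i, where your planned blot should show no phosphorylated ERK. Run it as written, and read a blocked response as a requirement for MEK/ERK.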